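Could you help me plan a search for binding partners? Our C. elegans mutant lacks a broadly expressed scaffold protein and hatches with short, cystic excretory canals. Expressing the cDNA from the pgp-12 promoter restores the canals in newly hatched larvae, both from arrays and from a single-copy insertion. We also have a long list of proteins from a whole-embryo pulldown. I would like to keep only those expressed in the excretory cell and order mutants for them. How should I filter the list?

Most people would start by intersecting the list with excretory cell transcripts. That could discard the real partner, because you have not yet established where the scaffold acts. Canal outgrowth begins in the embryo, when pgp-12 reporters are also expressed in other tissues. Your arrays and insertion share the promoter, so their agreement cannot exclude rescue from those tissues, and glt-3 has the same problem. The extra expression is only a qualitative observation, with no false rescue demonstrated, so test your own construct before filtering.

1. Define when the scaffold must act, including embryonic outgrowth.
2. Image a reporter for your exact fragment in whole embryos throughout that window, ideally at matching copy number. Clean larvae are insufficient.
3. If other cells express it, repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. This is the key experiment, since that fragment gives detectable expression only in the excretory cell, from the threefold stage onward.
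4. Check its onset with a reporter and single-cell RNA data. It may miss lumen initiation, so failed rescue would be ambiguous.
5. Test necessity by tagging the endogenous scaffold with the ZF1 degron and expressing ZIF-1 from the validated driver. Endogenous ZIF-1 degrades tagged proteins in early somatic cells, so compare hatching with and without the tag, and use zif-1(gk117) if the scaffold is needed early.
6. Confirm that the protein disappears from the excretory cell but persists in its neighbors. Driver-only animals and tag-only, no-driver animals should hatch with normal canals. Repeat the depletion with the tagged allele over a null, where a worse phenotype suggests incomplete removal.

If the cleaner rescue or the depletion supports action in the excretory cell, apply your filter. Until then, keep the whole list, because your result is consistent with cell autonomy but leaves room for other embryonic tissues.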